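A materials chemist would naturally assume that if bare nanotubes survive heating in oxygen, whatever burns off coated ones must be coating. Yet tubes coated with polyamines probably burn early themselves, and their carbon gets booked as polymer.

A biologist might equally assume that a gland's most heavily sequenced genes supply its most plentiful peptides. But some genes, for reasons unknown, yield reads mostly from an untranslated tail, and their peptides are scarce. Both researchers have credited a whole total to one contributor.

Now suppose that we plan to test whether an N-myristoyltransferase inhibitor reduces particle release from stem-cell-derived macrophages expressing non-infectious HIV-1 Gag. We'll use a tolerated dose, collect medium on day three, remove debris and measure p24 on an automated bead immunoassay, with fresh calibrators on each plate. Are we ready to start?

Ask what else those beads will collect. Antigen in particles is our polymer, or our coding reads. Antigen outside particles is our nanotube carbon, or our tail, and it would make inhibition look too weak.

In a macrophage-like line, blocking myristoylation can actually triple supernatant p24 while particles drop below detection, apparently because unassembled Gag escapes. Our cells may not show that rise, but the beads can't tell us which form they've caught. So we add a step. Clear at 3,000 g for ten minutes, keep some for the beads, and spin the rest through 20% sucrose for an hour, at about 120,000 g and 4°C. Blot equal shares of treated and vehicle pellets, and judge release from those.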